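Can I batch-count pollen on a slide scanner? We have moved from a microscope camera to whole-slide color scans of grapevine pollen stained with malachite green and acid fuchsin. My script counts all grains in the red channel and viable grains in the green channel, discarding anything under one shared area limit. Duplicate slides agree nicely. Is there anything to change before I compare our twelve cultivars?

Best answer: Your shared area limit stands out. In some cultivars, viable grains carry small fuchsin-stained blobs, probably expelled cytoplasm, that register only in green. A limit low enough for aborted grains can admit them, inflating viability equally on duplicate slides.

Measure hand-classified objects in your scans and set two minimums. Put the red one below the smallest aborted grain and the green one just below the smallest viable grain of any cultivar. Then check on overlays that each green object is a whole grain also counted in red.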